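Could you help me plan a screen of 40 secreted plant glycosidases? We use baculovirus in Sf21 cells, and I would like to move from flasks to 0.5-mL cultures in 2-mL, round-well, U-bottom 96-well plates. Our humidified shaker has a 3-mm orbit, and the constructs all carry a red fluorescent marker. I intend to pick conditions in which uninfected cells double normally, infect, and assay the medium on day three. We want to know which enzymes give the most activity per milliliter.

Begin at 1,200 rpm and leave the shaker there once the virus goes in. The part of your plan I would change is choosing conditions on uninfected cells.

In your type of plate and on your orbit, lower speeds are known to let Hi5 and infected Sf9 settle, and Sf21 is close enough to Sf9 that I would plan for the same behavior. Infection makes the cells swell. At unchanged density, a diameter one quarter larger means sinking roughly 60% faster. A speed could therefore pass your doubling test and still give erratic activities in the screen itself. Shear is a poor reason to start lower, since both Sf9 and Hi5 grow and express at 1,200 rpm.

Dispense your 0.5-mL cultures from one well-mixed suspension, add virus, and cover the plate with a breathable seal. Hold it at 27 °C and around 70% relative humidity until your day-three harvest.

Look at the red marker before interpreting the assay. Some wells infect weakly even at this speed, possibly through pipetting errors, so a faint one does not on its own call for a new shaker setting. One remedy is to amplify those stocks a second time and repeat their expression.

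If you have a reason to want a slower speed, such as sharing the shaker, test it this way before committing the screen:

1. Prepare one master mix of infected Sf21 and one of uninfected Sf21, and put a few wells of each into two plates.
2. Shake one plate at 1,200 rpm and the other at the slower speed for 48-72 hours.
3. Sample the upper liquid the moment each shaker stops, then resuspend and sample again. More cells in the second sample means they were settling.
4. Compare growth, viability and secreted activity as well, because cells can be suspended and still short of oxygen.

If the slower plate keeps infected cells suspended and matches both the faster plate and your flask yields, you can use that speed. If 1,200 rpm does better, screen all 40 enzymes at 1,200 rpm.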